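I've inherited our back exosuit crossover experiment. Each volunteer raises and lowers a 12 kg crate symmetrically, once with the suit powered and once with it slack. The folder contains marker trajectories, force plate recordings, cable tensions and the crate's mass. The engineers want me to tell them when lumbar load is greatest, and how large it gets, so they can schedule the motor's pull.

What is missing is the force at the hands. I could derive it from crate mass and acceleration, but that would load the hands fully while the platform still shares the weight. My peaks could be up to about a quarter too large, premature at pickup and delayed at placement, and the motor would inherit that timing. I can't assume pairing cancels this, since the suit might change how people take up the load.

I'll bound each handling phase using crate height, quarter it, and keep the opening and closing peaks separate and tentative. Then I'll plot the vertical pelvis residual, the force the model invents to stay balanced. I want its largest magnitude below 5% of peak net external force. A passing whole-phase average won't reassure me, because it dilutes short spikes.

Before anyone tunes the controller, I need trials with six-axis handle sensors, whose loads will replace the crate's mass. Labs disagree about this bias, so I'll run both calculations in both suit conditions and see whether we have it.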